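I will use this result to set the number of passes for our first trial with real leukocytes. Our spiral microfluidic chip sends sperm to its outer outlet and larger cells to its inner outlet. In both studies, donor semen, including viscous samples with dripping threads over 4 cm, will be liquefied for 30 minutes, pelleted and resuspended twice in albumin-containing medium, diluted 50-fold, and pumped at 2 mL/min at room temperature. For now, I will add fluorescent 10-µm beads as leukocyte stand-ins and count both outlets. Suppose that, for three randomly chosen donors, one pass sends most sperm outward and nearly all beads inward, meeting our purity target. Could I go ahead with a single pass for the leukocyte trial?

Semen that draws a thread over 4 cm is viscoelastic, and elastic forces can move particles away from the positions that inertial lift and secondary flow give them in a spiral. Three random donors might include no such sample, so we need to ask whether that property reaches the chip. It resides mainly in the seminal plasma, which we discard. If each spin left even a tenth of the fluid behind, two washes and a 50-fold dilution would leave about one part in 5,000. The chip will effectively see medium whichever donor we use, at the same flow rate and temperature in both studies.

Crowding could also spoil focusing, but the dilution deals with that. A sample with 100 million sperm per milliliter would fall to about two million, occupying far less than a tenth of a percent of the volume. Even a heavy leukocyte load would add little to that. Cells should travel largely independently, while washing and albumin reduce sticking to each other and to the walls.

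That leaves how well beads represent leukocytes. Inertial lift rises much more steeply with diameter than the drag from secondary flow, so size is the main thing to match. Most seminal leukocytes are granulocytes, close to 10 µm in suspension, or macrophages, which are larger, whereas a sperm head is only about 3 by 5 µm. The beads therefore sit in the right range for the bulk of the cells. Real leukocytes are softer, and the minority of lymphocytes are smaller, so removal may be somewhat less complete. That is unlikely to erase the size separation, and measuring the difference is precisely what a first leukocyte trial is for. We are only choosing its starting condition, and three donors meeting the target is reasonable support for that.

Yes, we can be fairly confident in that choice, and should go ahead with a single pass as planned.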